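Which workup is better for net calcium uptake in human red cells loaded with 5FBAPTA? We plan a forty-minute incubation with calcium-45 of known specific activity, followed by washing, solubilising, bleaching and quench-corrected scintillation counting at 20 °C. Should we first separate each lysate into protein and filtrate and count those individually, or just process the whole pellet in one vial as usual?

Your calcium will be spread among several chemical forms, so the question is whether a single reading responds to them all. If one is silent, the total falls short. That happens when these cells are read by fluorine NMR at 20 °C, where some of the calcium complex, probably bound to hemoglobin, gives too broad a peak to be counted.

For that error to arise, the signal must depend on what the calcium is attached to. Radioactive decay doesn't. Calcium-45 decays identically whether free, chelated or associated with protein, and solubilising the pellet puts every pool in the vial. Separating them would add handling losses without uncovering any extra calcium.

Use the whole pellet. Subtract the time-zero counts, divide by the specific activity, and express the result per liter of cells and per unit time.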